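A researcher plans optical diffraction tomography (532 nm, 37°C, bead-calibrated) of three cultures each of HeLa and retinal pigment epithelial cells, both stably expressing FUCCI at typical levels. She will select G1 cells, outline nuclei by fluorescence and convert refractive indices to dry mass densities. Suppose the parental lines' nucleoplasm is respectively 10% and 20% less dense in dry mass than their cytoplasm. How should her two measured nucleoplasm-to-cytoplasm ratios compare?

If her ratios came out wrong despite good bead calibration and consistent cultures, the cause would have to be something within the cells that beads cannot reveal. The reporter is one candidate, since FUCCI accumulates in the nucleus and adds mass to just one side of the ratio. However, a roughly 50 kDa protein at 1 to 10 μM contributes only 0.05 to 0.5 mg/ml, against a nucleoplasmic density of around 100 mg/ml. Erasing even the smaller difference would take about 10 mg/ml, or 200 μM, far beyond typical expression. Its absorption is also too weak at these concentrations to alter the index appreciably at 532 nm.

Segmentation is the more plausible route to an error. A nuclear outline includes nucleoli, and if these occupied roughly 5 to 10% of the volume at twice the density, leaving them in would raise the nuclear mean by 5 to 10%. They are conspicuous in the tomograms, though, so excluding them is a routine part of measuring nucleoplasm. Likewise, very thin cell edges blur into the medium and read too low, which she can avoid by sampling cytoplasm away from the boundaries.

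She should find nucleoplasm-to-cytoplasm ratios of about 0.90 for HeLa and 0.80 for the retinal pigment epithelial cells, calculated from the index excess over the medium with nucleoli excluded. Both will be below one, with the HeLa ratio higher by about 0.10, and FUCCI should make no appreciable difference.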